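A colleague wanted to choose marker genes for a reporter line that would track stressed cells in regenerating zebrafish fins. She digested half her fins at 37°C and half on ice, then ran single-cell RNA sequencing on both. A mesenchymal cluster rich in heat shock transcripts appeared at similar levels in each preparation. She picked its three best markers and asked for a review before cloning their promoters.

The cloning should wait, because the cluster's origin is unresolved. Ice slows transcription, but cells can still induce heat shock genes, along with a cold-specific set. Both digests could have created her markers. Evidence for the cold response comes from one system, so she should measure it in fins.

She should repeat each digest in replicate with 10 mM 4-thiouridine for about 30 minutes in darkness. She also needs unlabeled digests for background, and intact fish labeled equally long, with their fins homogenized immediately. Iodoacetamide treatment, quenched with DTT, makes the incorporated label read as T-to-C conversions.

After masking genetic variants, she should divide each gene's conversions by its sequenced reference T bases and flag rates at least five standard deviations above the mean across genes. High labeling confined to digests indicates induction, whereas high labeling in intact fish too may reflect rapid turnover.

Finally, she should remove molecules with two or more conversions and recluster with unchanged settings. If the cluster dissolves, its markers are poor reporter candidates. If it persists, she still needs confirmation in intact fins, because labeling is incomplete.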